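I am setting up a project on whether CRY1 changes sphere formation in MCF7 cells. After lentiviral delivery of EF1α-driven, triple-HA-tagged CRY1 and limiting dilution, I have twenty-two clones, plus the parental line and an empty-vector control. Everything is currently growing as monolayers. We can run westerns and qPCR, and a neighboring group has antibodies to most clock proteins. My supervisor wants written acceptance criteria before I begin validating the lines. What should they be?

Accept clones on intact transgenic protein and target repression, and state explicitly that increased total CRY1 is not required at any stage. CRY1 inhibits CLOCK-BMAL1, cutting production of endogenous CRY1 and of the PER proteins that stabilize it. A clone can therefore have ten times the message and stronger repression, yet less protein than its parent. Your cells need not be visibly rhythmic for this to apply.

1. Blot for HA. Every clone with a full-length band goes forward, even if that band is weak.
2. Blot equal loads for CRY1, running the gel far enough to separate the slower tagged form. Choose exposures suitable for parental levels or less. Record both bands and their sum without rejecting anything. A fading endogenous band is encouraging.
3. Measure DBP mRNA in replicate cultures of all HA-positive clones and both controls. Calculate ΔCt as DBP Ct minus reference Ct, subtract the parental ΔCt to get ΔΔCt, and report 2^(−ΔΔCt). Avoid GAPDH and other glycolytic references, since CRY can repress them.
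4. Look for reduced PER1 and PER2 proteins and increased BMAL1.
5. Rank by consistent DBP repression and agreement with that pattern, taking cutoffs from the variation among control replicates. Reject nonresponders and retain several independent clones. Sphere formation must play no part in the choice.

Keep all these comparisons in monolayers, because suspension growth can itself lower CRY1. Where total protein is low, measure total CRY1 mRNA to check for silencing, and consider whether the tag masks the CRY1 antibody's epitope.

Evidence for the protein decrease is limited, clonal variation could contribute, and faster degradation remains a proposed explanation. Allow low protein without making it a criterion, and see whether it recurs among your clones. Describe the accepted lines as having increased CRY1 activity.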